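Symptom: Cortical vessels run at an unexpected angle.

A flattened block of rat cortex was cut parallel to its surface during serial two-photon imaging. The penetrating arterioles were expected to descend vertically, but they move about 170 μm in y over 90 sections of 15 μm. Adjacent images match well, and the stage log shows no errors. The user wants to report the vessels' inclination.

**Possible cause:** Accumulated plane offsets can shear a smooth-looking stack. Roughly 2 μm per section would explain this 7° lean. Blade pressure is suspected but unproven, and stage logs would not record it.

**Remedy:** Avoid straightening the stack on its vessels, which also removes true inclination. Prepare another block with fluorescent agarose spheres about 90 μm across, enough for a few hundred per plane. Slices through a sphere share a lateral centre regardless of the anatomy.

Fit the centres, reject poor fits, and link nearest neighbours across physical sections. For each shared bead, take its displacement between two planes minus the difference in their unknown offsets. Square this residual and divide by the summed centre variances. Minimise the total over all planes together, separately for x and y, anchoring one plane at zero. Subtract the offsets and remeasure the vessels.

**Verification:** Compare the trend in offsets with the blade direction, and check that beads excluded from fitting have no systematic lean. Treat the original angle as unresolved unless an independent reference exists.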